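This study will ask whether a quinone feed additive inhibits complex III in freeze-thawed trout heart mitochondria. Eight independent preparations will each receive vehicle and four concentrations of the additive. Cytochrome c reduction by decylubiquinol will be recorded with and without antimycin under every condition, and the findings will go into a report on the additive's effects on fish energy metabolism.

We will analyze the total rate, T, and the antimycin-insensitive rate, B, as outcomes in their own right, and plot them beside S = T − B at every concentration in nmol/min/mg. S alone cannot distinguish a falling total from a rising background, even with concentration-matched blanks. In disrupted mouse brain mitochondria, 50 μM resveratrol lowers S, apparently by raising B with no fall in T. Whether this extends to trout or quinones is unknown, but the additive is redox-active and the inspection is cheap.

Vehicle and the highest concentration will be run first, followed by the remaining doses. For each preparation, we will subtract its own vehicle values to obtain ΔT, ΔB and ΔS. We will report their means with 95% confidence intervals across preparations, and use ΔS = ΔT − ΔB to show how much of any loss each rate contributes.

Wherever B rises and S shrinks, we will repeat the assay without mitochondria, combining the additive with cytochrome c alone, quinol alone and the two together. A signal will establish a side reaction, but will not rule out accompanying inhibition. No signal will leave open a bypass that requires mitochondrial material. Any supporting assay that uses another electron acceptor, such as ferricyanide, will have its own enzyme-free control.

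Conclusions will follow three rules. If B is unchanged, we will interpret S as usual, taking a fall in T as support for inhibition. If T and B rise equally, the addition cancels and we will report unchanged sensitive activity. If B rises while S falls, we will describe both changes and try oxygen consumption as a first independent readout, allowing that a bypass could affect it as well. In that case, the report will list inhibition as unresolved unless independent evidence settles it.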